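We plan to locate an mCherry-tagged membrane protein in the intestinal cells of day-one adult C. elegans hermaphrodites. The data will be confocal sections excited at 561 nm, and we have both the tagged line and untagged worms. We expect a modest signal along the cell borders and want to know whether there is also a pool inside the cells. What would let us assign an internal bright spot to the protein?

Begin with what a pixel records. After subtracting the detector offset, its live intensity is L = R + A, where R comes from the reporter and A is autofluorescence. Gut granules make A large and patchy. A bright spot therefore does not establish R, and subtracting an average background cannot remove granules that lie in different places in every worm.

We need to shrink A while keeping R. After a treatment, the intensity is F = rR + aA, where r and a are the fractions remaining, provided the reporter stays put. The ratio of reporter to background changes by r/a.

In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water makes a small, removing most visible gut autofluorescence at 488 and 561 nm. However, r depends on the fusion. The membrane protein SID-2 stays bright and in place, whereas several cytoplasmic and mitochondrial reporters dim or lose their pattern. Membrane anchoring is only a possible explanation for survival, so our protein needs its own test.

Two unknown fractions, each needing a live and a fixed reading, give four groups.

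1. Split tagged and untagged plates into live and fixed groups of about five worms.
2. Fix in a 1.7 ml tube without levamisole, which can distort nuclei during fixation. As a starting point, use about 1 ml of 95°C water, compare a few seconds to a minute, and cool promptly.
3. Immobilize live worms in 3 mM levamisole. Mount all groups on grooved 10% agar pads and seal with beeswax.
4. Image on one day with identical acquisition and display settings, or the fractions mean nothing.
5. Estimate a from untagged worms and r from tagged borders away from granules. Inspect the pattern too, since a bright reporter can still be disorganized. Expect heat to round the ribbon-shaped lumen into a tube.

If a stays high, try adjusting the heating and retest. If the pattern breaks or the signal fades too far, image live and try optical separation. If r falls but r/a exceeds one, read location only. If a is small and the reporter holds, look for the internal pool in fixed worms.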